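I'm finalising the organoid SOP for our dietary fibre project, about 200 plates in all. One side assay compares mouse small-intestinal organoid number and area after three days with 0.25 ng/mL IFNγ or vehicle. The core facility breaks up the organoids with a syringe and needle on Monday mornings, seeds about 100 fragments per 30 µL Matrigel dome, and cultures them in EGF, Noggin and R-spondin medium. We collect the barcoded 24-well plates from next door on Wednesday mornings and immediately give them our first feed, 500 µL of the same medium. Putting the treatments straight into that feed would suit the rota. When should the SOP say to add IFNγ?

A cytokine growth comparison is easiest to interpret when it starts with sealed, growing organoids, so that it measures their response without also measuring recovery from passage. I need to know whether Wednesday's cultures fit that description. Needle-sheared fragments generally close within hours and are beginning to bud by two days. Although this is the project's first feed, the cultures will already have had about 48 hours in complete medium, so I see no reason for another recovery period.

Could collection itself disturb them? They travel from next door, still embedded in their domes, and any brief cooling affects vehicle and treated wells alike. Fresh growth factors also reach both groups equally. Matrigel should not be a serious barrier either, because a protein the size of IFNγ can penetrate a 30 µL dome within hours, a small part of the exposure.

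I then look at the far end of the assay. Three days takes the cultures to day five after splitting, normally before crowding and accumulated dead cells cause collapse. Starting later would push them towards that stage. With about 100 fragments, 500 µL should last the interval. The dose is low and may decline somewhat, but a consistent single addition still defines a reproducible treatment. Seeding variation will add noise to the counts whichever day dosing begins, so it doesn't bear on the timing. The endpoint lands on Saturday, which simply follows from the three-day exposure.

I would write that IFNγ goes in at 0.25 ng/mL, with vehicle for controls, in the first 500 µL feed on Wednesday morning, about 48 hours after seeding. Number and area are then read 72 hours later, on Saturday morning. I am confident that this timing suits the biology.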